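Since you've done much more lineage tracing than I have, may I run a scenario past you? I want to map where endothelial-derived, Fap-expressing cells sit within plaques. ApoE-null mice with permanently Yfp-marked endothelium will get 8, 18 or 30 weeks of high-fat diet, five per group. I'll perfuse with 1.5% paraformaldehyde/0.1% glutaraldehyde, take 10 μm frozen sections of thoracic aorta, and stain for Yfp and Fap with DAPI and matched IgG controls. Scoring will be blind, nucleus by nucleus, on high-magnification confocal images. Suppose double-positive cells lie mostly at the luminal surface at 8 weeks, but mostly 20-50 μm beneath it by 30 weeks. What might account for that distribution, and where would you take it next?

The Yfp mark begins in an endothelial cell and stays with its descendants whatever they become, whereas Fap reflects their current state. A double-positive cell is therefore consistent with endothelial-to-mesenchymal transition, and it drops out of the count if it dies or switches Fap off.

After death, its Yfp could pass into a macrophage. However, engulfed protein is degraded and confined to vesicles, so it is unlikely to produce many cells with diffuse Yfp around their own nuclei. Fixation then retains the soluble Yfp, although glutaraldehyde adds autofluorescence to that of elastin and ceroid in older plaques. To create the shift, this background would have to mimic cellular staining in both channels, which age-matched IgG sections should reveal. Neither effect is likely to dominate with this scoring.

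The final number is distance from the lumen, and that reference surface moves. A cell could migrate inward, remain in place while cells and matrix accumulate above it, or leave daughters beneath the surface. A depth of 20-50 μm is only a few cell layers, readily added over 22 weeks. Early lesions may also be too thin to contain many cells at that depth, so position should be recorded relative to plaque and cap thickness as well.

The likeliest account is that luminal endothelial cells begin expressing Fap early, and that they or their descendants become incorporated into the developing fibrous cap through some combination of migration, burial and division. The next step is to co-stain for VE-cadherin or CD31, αSMA, collagen and CD68. Surface cells should largely retain endothelial markers, while deeper cells should lose them, gain mesenchymal features and lack a surrounding microvessel structure. An EdU pulse-chase and sparse multicolour lineage labelling would then test when the deeper cells arose and whether they expanded clonally, although active migration would need separate evidence.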